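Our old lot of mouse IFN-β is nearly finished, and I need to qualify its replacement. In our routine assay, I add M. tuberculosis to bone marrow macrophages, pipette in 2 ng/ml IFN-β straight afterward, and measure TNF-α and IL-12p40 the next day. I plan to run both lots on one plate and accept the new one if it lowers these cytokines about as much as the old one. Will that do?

That will do for this assay. Suppression would be the wrong expectation if the cells spent 8–12 h in IFN-β before infection, since such a lead can increase both cytokines. Yours receive it at infection, so lower output is the right benchmark. Set your acceptable difference beforehand, include infected wells with vehicle, and divide each lot's readings by those control readings. Repeat with independent cell preparations. Accept the replacement at this working dose if both lots give ratios below one and agree within your margin.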